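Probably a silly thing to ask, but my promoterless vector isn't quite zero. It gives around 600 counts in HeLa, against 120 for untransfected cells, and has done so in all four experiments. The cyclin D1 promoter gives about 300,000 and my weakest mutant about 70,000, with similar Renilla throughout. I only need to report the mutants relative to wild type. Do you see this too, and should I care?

That's normal, and you needn't worry about it. Promoterless vectors nearly always give a little signal, because cryptic start sites in the backbone allow some luciferase transcription. Yours is 0.2% of wild type and less than 1% of your weakest mutant, and its consistency over four experiments is reassuring.

Subtracting it would move that mutant from 23.3% to 23.2% of wild type, far less than the variation between transfections. There is no reason to change vectors or repeat anything.

For the write-up:

- Divide firefly by Renilla for each well, then express each mutant relative to wild type from the same experiment.
- Average the replicate wells and treat the four experiments as your n. Run any statistics on the log ratios before setting wild type to 100%, keeping them matched by experiment.
- Show the promoterless vector in the figure or mention it in the legend, and say whether you subtracted background. Either choice is fine if you apply it throughout.

I'd only revisit this if a future construct came within about tenfold of the empty vector.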